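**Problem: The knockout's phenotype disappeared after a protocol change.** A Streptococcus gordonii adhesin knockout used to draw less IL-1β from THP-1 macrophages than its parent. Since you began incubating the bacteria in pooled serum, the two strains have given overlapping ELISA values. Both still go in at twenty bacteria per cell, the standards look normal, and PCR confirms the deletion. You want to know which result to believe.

**Possible cause:** Both may be correct. Serum opsonization can favor ingestion of the knockout, letting greater numbers make up for weaker induction. Your pattern does not prove this, because serum coating can also reduce IL-1β signaling, and release sometimes needs no ingestion. Evidence from other streptococci is mixed, so test your own system.

**Check:** Run both strains with and without serum in one experiment, plating the inocula. Spin them onto the cells, allow 30 minutes, then give an hour of antibiotic known to kill both. Wash, lyse and plate. Percent uptake is 100 × recovered colony-forming units / those added. Confirm by inside/outside staining, and later measure IL-1β and surviving bacteria together in parallel wells.

**Deciding test:** Repeat every condition with and without cytochalasin D, confirming that entry stops, or adjust inocula until internal counts match. Masking is supported if the knockout enters in excess and either the block reduces release or matching restores the deficit. If a confirmed block leaves release intact, seek another explanation. Dividing IL-1β by colony counts is no substitute, since that assumes linearity.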